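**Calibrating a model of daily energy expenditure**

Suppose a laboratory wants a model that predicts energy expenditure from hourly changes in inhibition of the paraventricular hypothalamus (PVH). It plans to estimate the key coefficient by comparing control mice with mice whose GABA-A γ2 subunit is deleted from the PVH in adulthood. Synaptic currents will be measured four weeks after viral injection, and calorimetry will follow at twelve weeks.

Adult γ2 deletion kills mouse PVH neurons: early disinhibition is followed by apoptosis by eight weeks and tissue loss by twelve. The proposed coefficient would therefore confound inhibition with a lesion. Calibrate instead on adults in which Cre replaces native γ2 with a constitutive Rosa26 copy, confirming steady, near-native protein across the day. At both recording and calorimetry, count NeuN-stained neurons and stain for cleaved caspase-3 alongside injected controls. Fit the model only to cohorts with preserved neuron numbers and no rise in caspase-3.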